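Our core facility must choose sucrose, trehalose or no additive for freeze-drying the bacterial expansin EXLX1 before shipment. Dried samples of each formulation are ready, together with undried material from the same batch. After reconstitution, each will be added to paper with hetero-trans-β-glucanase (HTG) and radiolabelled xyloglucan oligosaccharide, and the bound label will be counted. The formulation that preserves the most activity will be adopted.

**Establish a usable contrast.** Before ranking formulations, we will test undried expansin against buffer at pH 4.5, 5.5, 6 and 6.8. The response is R = (expansin counts − blank) / (buffer counts − blank), with inactive HTG as the blank. We will adopt the pH giving the highest repeatable R with ample counts. We expect 4.5 to win and 6–6.8 to be intermediate. At HTG's optimum of 5.5, intact expansin barely stimulates, so all formulations could tie regardless of damage.

**Exclude nonspecific effects.** All tubes will receive bovine serum albumin at 0.33 mg/ml. True stimulation withstands a large albumin excess, whereas without albumin, ruined expansin might score by keeping HTG from sticking to paper. Each formulation will have a sugar-matched buffer control.

**Rank the formulations.** Triplicate R values will be converted to equivalent doses using a concurrent curve of undried expansin, since the response may bend. The highest equivalent dose per nanogram loaded wins.

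**Validate.** This assay is unproven for stability testing, so we will first confirm that it detects deliberate partial inactivation.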